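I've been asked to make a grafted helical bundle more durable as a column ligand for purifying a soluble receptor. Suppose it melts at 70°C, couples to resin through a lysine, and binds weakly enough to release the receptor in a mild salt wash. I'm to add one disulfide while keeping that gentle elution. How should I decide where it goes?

The easy argument says that the protein is already folded, so bracing some remote corner can't affect binding. That lets a basic qualification vouch for a more demanding one, and things often pass the first while failing the second. Pancreatic precursors made from stem cells can carry the right identity markers yet give few insulin-producing cells, possibly because they are wrongly patterned.

My melting temperature could be just as flattering. The ligand may bind weakly because its helices seldom hold the motif correctly. If a brace corrects that, I could prepare a whole batch of resin that won't let go.

A scaffold-only disulfide far from the motif can tighten binding more than tenfold, even more than a neighbouring one, in a bundle this stable. Repositioning is the probable explanation, and the evidence is narrow, so I can't label any site safe. I'll make three variants, linking the far ends of the motif-bearing helices, the graft junctions, and the motif to the remaining helix. Before coupling, I'll measure each monomer's KD and off-rate beside the parent's. Then I'll test durability and elution on those that stay closest to it.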